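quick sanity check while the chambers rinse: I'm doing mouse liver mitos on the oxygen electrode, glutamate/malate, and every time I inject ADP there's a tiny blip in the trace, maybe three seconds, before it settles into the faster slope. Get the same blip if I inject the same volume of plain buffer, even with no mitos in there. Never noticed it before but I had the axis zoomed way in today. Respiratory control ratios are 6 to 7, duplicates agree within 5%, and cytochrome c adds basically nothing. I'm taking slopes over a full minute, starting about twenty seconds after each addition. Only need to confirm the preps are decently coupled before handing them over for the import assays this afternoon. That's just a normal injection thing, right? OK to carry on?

Yes, that's a normal injection artefact, so carry on. Seeing the same blip with plain buffer and no mitochondria shows that it comes from the addition itself. The injected liquid differs a little in temperature and dissolved oxygen from the chamber contents, and the needle briefly disturbs the pressure and stirring. It has probably always been there, hidden by the wider axis.

Your preps look well coupled. Respiratory control ratios of 6 to 7 on glutamate/malate are good for mouse liver, and the lack of a cytochrome c response says the outer membranes are largely intact. A three second disturbance is long gone when your slope window starts, so there's nothing to correct or repeat. Keep the same window, as long as it ends before the ADP runs out and the trace bends into state 4.

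For the handover, keep the mitos concentrated on ice, mix them gently, and pass on the protein concentration and isolation time. Import depends on membrane potential, so the sooner they're used this afternoon, the better.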